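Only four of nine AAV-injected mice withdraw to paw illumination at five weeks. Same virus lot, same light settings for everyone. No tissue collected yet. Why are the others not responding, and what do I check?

The likeliest cause is uneven delivery, leaving too few transduced neurons in five of the mice. Leakage or a missed injection does this easily, even with one lot. Check your notes for clustering by day, injector, aliquot or side, and if the virus is Cre-dependent, regenotype first.

Next, expression may be marginal or still building, since opsin takes time to reach skin terminals. Poor light delivery is third, because identical settings don't guarantee identical irradiance.

Before collecting tissue, measure power at the paw and retest all nine, calm and awake, at fixed distance. Step up to two or three times your current intensity at several plantar sites, with an uninjected mouse as a heating control. Confirm that they withdraw to pinprick too. Responses to brighter light suggest weak expression, while responses at only one site suggest patchy coverage. Retest the remainder at seven to eight weeks.

If they stay negative, perfuse two alongside a responder and stain for the reporter in L3 to L5 ganglia and plantar skin. Few labeled cell bodies means poor transduction, so improve the injection, adding Fast Green to see leaks, or raise the dose. Labeled cell bodies with empty terminals suggest poor trafficking or insufficient time.

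For the next cohort, inject extras and set an expression criterion beforehand, or use a Cre-dependent ChR2 mouse for consistency.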